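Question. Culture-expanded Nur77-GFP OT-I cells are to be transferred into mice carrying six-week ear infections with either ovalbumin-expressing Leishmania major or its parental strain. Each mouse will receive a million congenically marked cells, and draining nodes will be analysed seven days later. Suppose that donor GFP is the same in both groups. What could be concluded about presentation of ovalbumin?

Model answer. The design infers a week of events from one late reading of a signal that can rise and fall. Such a signal may retain earlier stimulation, respond to something else, or fade before anyone looks. Equal readings therefore mean little unless the assay is known to distinguish a positive from a negative.

Here the signal is GFP, and the risk is declaring that nodes present no ovalbumin when they do. In chronic Toxoplasma infection, expanded cells can show the same day-seven GFP with and without antigen, although full dilution of a division dye is roughly five times as frequent with it. The reason is unknown, so for Leishmania this is a suspicion to test.

No conclusion about absence is justified yet. Label the cells with CellTrace Violet after expansion, just before transfer. At harvest, gate on the congenic marker and score the percentage of donors as dim as unlabelled host CD8 cells. Subtract the mean for parental-infected mice, rather than for a distant node, which may also contain divided cells. A reproducible excess would show antigen-dependent stimulation, whatever the GFP reads.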